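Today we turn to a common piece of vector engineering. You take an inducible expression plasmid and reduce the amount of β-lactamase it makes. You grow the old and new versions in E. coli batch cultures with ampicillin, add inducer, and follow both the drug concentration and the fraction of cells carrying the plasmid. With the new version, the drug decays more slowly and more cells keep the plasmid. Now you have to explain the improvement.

In cultures like these, ampicillin is often gone before most of the protein is made. An ordinary marker can clear it in roughly an hour, and a weakened one may buy only a couple of hours more. Production carries on long afterward. So your two improvements may be separate consequences of making less enzyme, and the retention gain may be just as large with no drug at all.

How do you find out? Above all, leave the antibiotic out and see whether the gain remains. Set up eight conditions, with each construct grown with and without ampicillin, and each of those with and without inducer. The uninduced flasks tell you whether expression drives the loss.

Take samples when you induce, every few hours afterward, and overnight. Don't rely on the last sample, because by then both cultures may be mostly plasmid-free.

Spread each sample on selective and plain agar, and divide the first count by the second. That is retention. Your selective plates must kill the host and spare all carriers, which for a weak marker may mean 20 micrograms per milliliter instead of 100.

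Now take new minus original, once with the drug and once without. If removing the drug reduces the gain, selection contributes. If the gains match, longer selection does not explain them.

Then check the timing. Measure when the drug actually falls below the host's minimum inhibitory concentration. A half-life won't tell you reliably, since the amount of enzyme changes as the culture grows.

When the gain survives, call it independent of selection and report drug stability separately. The likeliest cause is the lower burden of making the marker, however trivial that looks beside your recombinant protein. Say "probably," because this control does not prove burden. And remember that loss may only be delayed, with no measurable improvement in growth or yield.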